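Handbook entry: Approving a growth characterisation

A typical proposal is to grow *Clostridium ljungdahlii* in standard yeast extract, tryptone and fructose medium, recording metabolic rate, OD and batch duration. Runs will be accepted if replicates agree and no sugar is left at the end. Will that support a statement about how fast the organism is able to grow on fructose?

It will not. This medium leaves *C. ljungdahlii* short of iron, and the slowed cultures still meet both acceptance criteria. Amend the proposal as follows.

1. Start all cultures from one actively growing preculture, so that inoculum history cannot explain a difference.
2. Leave two plain and give two 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate. This roughly halves batch time for DSM 13528 on 5 g/L fructose in nitrogen-ventilated shake flasks at 37°C without pH control. The comparison checks whether the dose suits your own lots and setup.
3. Follow CO₂ transfer rate, OD, pH and sugar to completion. The warning sign is a sustained flat rate with sugar remaining, which endpoint readings miss. Disregard a short early dip, since that also occurs with sufficient iron.
4. If supplemented cultures finish sooner or grow denser, confirm with iron(II) chloride, which excludes ammonium and sulfate as explanations.
5. If the plateau is unchanged, test buffering, product inhibition and other nutrients, because iron alone is not the limit.
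6. Base the statement on cultures whose rate climbs exponentially until the sugar runs out.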